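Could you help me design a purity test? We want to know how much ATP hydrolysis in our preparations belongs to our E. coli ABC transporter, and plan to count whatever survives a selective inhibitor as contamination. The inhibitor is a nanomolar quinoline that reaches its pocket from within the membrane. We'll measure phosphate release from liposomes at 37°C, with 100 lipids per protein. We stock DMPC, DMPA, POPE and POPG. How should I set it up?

Your subtraction assumes that the blocker gets to every working transporter, yet there is a layer of material on its route. Whenever such a layer limits delivery, a failure to arrive reads as a failure to respond. Cell biologists meet this when they separate two cell populations with a fine porous sheet: lipid transfer that works through unfiltered medium can vanish, possibly because the sheet holds back large carriers.

Your intervening layer is the bilayer. If it admits the quinoline poorly, real transporter activity will be booked as contamination, and you may discard clean protein.

Lipid choice can have that large an effect. Such an inhibitor can require about 300 molecules per protein in DMPC/DMPA, against 10 in POPE/POPG, although the transporter is active in both. The evidence is narrow, and poor penetration is only a possible explanation.

Split one preparation between POPE/POPG (4:1) and DMPC/DMPA (9:1). Titrate each from equimolar to at least 300-fold, with an hour's preincubation at room temperature and its own solvent control. Build the test on the mixture that reaches a plateau at a low dose, probably POPE/POPG. Don't adopt the top dose for routine use, since the compound could then make up 75% of the membrane's molecules.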